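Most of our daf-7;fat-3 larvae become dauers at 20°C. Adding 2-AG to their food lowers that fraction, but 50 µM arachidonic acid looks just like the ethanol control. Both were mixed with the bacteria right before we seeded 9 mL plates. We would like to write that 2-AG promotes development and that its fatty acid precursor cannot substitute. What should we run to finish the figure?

Repeat the precursor treatment with methyl arachidonate before making that claim. Delivered this way, free arachidonic acid can miss a rescue that the ester produces at the same concentration. Your contrast with 2-AG could therefore reflect delivery alone. Switching to sodium arachidonate may not help, because it gives the same species as the acid once buffered.

1. Make up high-purity methyl arachidonate at 31.9 mg/mL in ethanol. This is a reasonable 100 mM stock, and it should be kept frozen under argon or nitrogen.
2. Work out the addition from the full 9 mL of agar. Multiplying 50 µM by 9 mL and dividing by 100 mM gives 4.5 µL per plate.
3. Combine that amount with each plate's bacteria just before seeding. Prepare matched lawns with solvent alone, 50 µM free acid and 50 µM 2-AG.
4. Include 90 nM Δ7-dafachronic acid to confirm that the arrest can be rescued.
5. Fix cholesterol at 13 µM throughout, since a tenfold excess gives some rescue on its own.
6. Put 80–100 eggs or L1 larvae on each plate and score dauers after 72 hours at 20°C. Use independent repeats, as the reduction may be incomplete.
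7. Analyze washed worms by LC-MS/MS, especially if the ester appears inactive. Successful feeding should restore 2-AG and anandamide, which are otherwise undetectable in fat-3 mutants.

That conversion also affects your wording. Rescue by the ester would show that the precursor can substitute, but would not show that arachidonate itself is active. To ask whether 2-AG acts intact or simply carries arachidonate into the worm, test the non-hydrolysable analogue noladin ether. Rescue by the analogue would favor the first reading.

The ester's advantage has not been mapped across doses or backgrounds, and its mechanism is unproven, so show both forms in your figure.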